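When does a specific marker stop being specific? I've been reading about NG2, used to count precursors of the brain's myelin-forming cells. Dividing immune cells can carry it too, and look convincingly branched. After irradiation more of them divide, inflating the apparent precursor response most in the treated group.

What I take from this is that a treatment can itself supply a second population that answers to the marker.

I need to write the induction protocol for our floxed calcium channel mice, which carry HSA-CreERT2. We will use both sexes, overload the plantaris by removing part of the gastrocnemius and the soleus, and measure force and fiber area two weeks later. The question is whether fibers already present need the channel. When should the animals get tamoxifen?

My treatment also changes which cells are around to be selected. The HSA promoter corresponds to NG2, surgery to irradiation, and differentiating satellite cell progeny to the immune cells. That these progeny turn on skeletal actin is a fact of muscle biology, which the analogy only prompts me to look up. If losing the channel hinders their fusion, I would record a fiber defect that isn't there. A second stain rescues the brain count, but it couldn't give my cells their gene back.

So I can rely on fiber specificity only while satellite cells are quiescent. Tamoxifen during overload apparently deletes in their descendants too, probably before they fuse, although not every lab sees this. I'll give five daily doses, leave a precautionary fortnight before surgery, and omit maintenance doses, measuring restored expression in fibers by in situ hybridization. On days 3–7 I'll test sorted myogenic cells, including differentiating ones, and extend the washout if there is tamoxifen-dependent recombination.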